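Weighing out arginine-rich thymus histone is meant to deliver a known dose of one DNA-binding protein, H3. The balance also registers histones H4, H2A and H2B, which accompany it through purification and can outweigh it. The real dose falls short.

An NADH assay is meant to measure complex I, a respiratory enzyme. Yeast preparations may also contain NDH2, which oxidises the same substrate and can supply virtually all the activity of a dead mutant. Neither measurement can tell its target from the things that travel with it.

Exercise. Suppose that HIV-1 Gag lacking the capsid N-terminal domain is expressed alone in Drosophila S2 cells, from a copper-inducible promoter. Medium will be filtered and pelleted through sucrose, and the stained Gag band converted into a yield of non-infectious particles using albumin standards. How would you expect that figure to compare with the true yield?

Solution. The calculation assigns a whole recovered mass to one form. Gag outside particles would add to it as the other histones add to the weight, and could, like NDH2, supply nearly the entire signal. Expect the figure to be a ceiling on the particles recovered, and compatible with there being none.

In human HEK293T cells, this mutant can give a heavy Coomassie band but no recognisable particles, probably because Gag-laden membrane sediments. Whether insect cells behave similarly has to be checked.

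Examine thin sections of induced cells by electron microscopy, including full-length Gag and empty vector. Successful assembly should produce spherical buds and free shells around 100 nm across. If there are only dense membrane patches, inspect the pellet as well. Quote no particle yield, and do not declare the domain unnecessary, until the images show particles.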